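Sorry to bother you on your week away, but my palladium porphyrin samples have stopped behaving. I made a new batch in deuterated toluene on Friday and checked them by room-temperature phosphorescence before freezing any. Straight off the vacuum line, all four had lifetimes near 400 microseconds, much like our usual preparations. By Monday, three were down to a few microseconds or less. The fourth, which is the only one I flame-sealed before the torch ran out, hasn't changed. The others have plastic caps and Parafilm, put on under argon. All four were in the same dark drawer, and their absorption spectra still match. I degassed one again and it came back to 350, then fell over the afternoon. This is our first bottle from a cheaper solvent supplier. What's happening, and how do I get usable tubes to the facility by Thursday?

Oxygen is almost certainly leaking past the caps and quenching the triplet. Plastic and Parafilm won't hold it back, and your recovery after degassing is the giveaway. The flame-sealed tube clears the new solvent, and the matching spectra suggest all three others can be rescued.

Get a torch refill or borrow a glassblower, remembering that quartz needs an oxygen-fed flame. Give each sample four or five freeze-pump-thaw cycles, then seal under vacuum with the solution frozen and well below the flame. Your 350 microseconds probably just needed another cycle. Seal by Wednesday morning and measure the lifetimes immediately and again before leaving. Any tube holding near 400 overnight is ready, and your fourth can go as it is.

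If you can't get a torch, use J. Young valve tubes, checking that they fit the facility's instrument. For frozen measurements, you could also degas, freeze immediately and transport them in a dry shipper, loading them cold. Don't submerge capped tubes in liquid nitrogen, which can seep in and burst them on warming. Failing that, ask to use the facility's vacuum line just before measuring.

If the work is all in frozen toluene, a slightly shortened room-temperature lifetime is no disaster, because oxygen barely moves in the glass.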